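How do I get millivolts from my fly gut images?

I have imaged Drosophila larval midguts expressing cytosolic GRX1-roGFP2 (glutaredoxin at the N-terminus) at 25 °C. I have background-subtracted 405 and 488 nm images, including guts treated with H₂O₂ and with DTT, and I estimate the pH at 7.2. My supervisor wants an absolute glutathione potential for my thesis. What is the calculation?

**Best answer:** First get the midpoint for your exact construct, which is about −290 mV for GRX1-roGFP2. People often use free roGFP2's −280 mV, reasoning that glutaredoxin only catalyzes equilibration. But fusing it on alters the sensor itself, so that shortcut reads about 10 mV too oxidizing.

From your 405/488 ratio R, calculate OxD = (R − Rred)/[k(Rox − R) + (R − Rred)]. Your H₂O₂ and DTT guts give Rox and Rred, and k is their oxidized/reduced intensity ratio at 488 nm.

Then E = −290 + 12.85 ln[OxD/(1 − OxD)] − 59.16 × (pH − 7), in mV. If OxD were 0.25, you would get about −316 mV at your pH. Distrust readings outside roughly 10–90% oxidation, and put the midpoint and pH in your thesis.

The exact shift is not firmly established. To check it, equilibrate purified free and fused sensors side by side in degassed reduced/oxidized DTT mixtures (standard potential −323 mV, pH 7.0) for 2–3 hours, then fit both midpoints. Do this in any case if your linker is nonstandard.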